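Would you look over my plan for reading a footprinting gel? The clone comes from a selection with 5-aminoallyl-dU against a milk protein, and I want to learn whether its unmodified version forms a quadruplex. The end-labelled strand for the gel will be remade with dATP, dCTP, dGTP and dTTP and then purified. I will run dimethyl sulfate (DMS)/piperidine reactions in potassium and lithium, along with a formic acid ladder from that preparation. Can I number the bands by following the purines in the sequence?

Yes, you can. What matters is the composition of the strand you load, and yours will contain only the four natural bases. Its formic acid ladder will mark A and G, its DMS lanes will mark mainly G, and thymine positions will be gaps in both.

The reading changes when an enzymatically made aptamer actually carries 5-aminoallyl-dU. That DNA is cleaved at the modified residues in both reactions, producing guanine-like bands that throw off a purine count. You would then use the sequence to assign those bands separately and restrict protection calls to guanines. Having been selected with the analogue has no such effect on a copy made with dTTP.

Follow the purines outward from the label, and identify guanines from the DMS bands and the sequence. Look for G-tracts that are cleaved less in 50 mM KCl than in 50 mM LiCl. Go ahead with the standard assignment, and report the result as the footprint of the unmodified version.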